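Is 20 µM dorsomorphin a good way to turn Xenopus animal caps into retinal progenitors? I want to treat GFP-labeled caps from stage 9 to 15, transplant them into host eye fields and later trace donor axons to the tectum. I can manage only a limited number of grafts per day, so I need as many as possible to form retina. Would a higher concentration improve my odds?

Best answer: Keep dorsomorphin at 20 µM and add 100 µM SB431542. Frog caps make retina efficiently when Activin/Nodal and BMP signaling are both inhibited. Expect retina in almost every host with the pair, but in half at best with dorsomorphin alone. SB431542 by itself yields none.

Raising dorsomorphin leaves little margin, since it starts lowering Smad2 activity at 30 µM and kills cells at 40 µM.

1. Cut labeled caps and culture them in both drugs from stage 9 to 15. For the first run, include vehicle and single-drug groups.
2. Blot spare stage 15 caps for phospho-Smad1/5/8 and phospho-Smad2. If the latter is hard to detect, inject 50 pg of Smad2 RNA into every group used for blotting.
3. Confirm that each drug mainly reduces its own target and that the pair reduces both. A slight dip in phospho-Smad1/5/8 is normal with 100 µM SB431542. It is absent at 50 µM and substantial at 200 µM.
4. Rinse the remaining caps, graft them into the eye field and score GFP-positive retina. Outcomes aren't uniform across labs, so establish your own success rate before tracing axons.

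If you prefer injections, use 20 pg of Noggin RNA per cell, which suppresses both pathways. Another option is 500 pg of truncated type II BMP receptor (tBRII) RNA plus 1 ng of truncated Activin receptor (ΔXAR1) RNA per cell. Don't assume tBRII alone provides a BMP-only control, because it also lowers phospho-Smad2.

Outside frog caps, compare retinal output with and without Activin/Nodal inhibition before adopting it. SB431542 and Noggin repress eye-field transcripts in at least one human embryonic stem cell line grown adherently in defined medium with a Wnt inhibitor.

For your frog grafts, use both drugs.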